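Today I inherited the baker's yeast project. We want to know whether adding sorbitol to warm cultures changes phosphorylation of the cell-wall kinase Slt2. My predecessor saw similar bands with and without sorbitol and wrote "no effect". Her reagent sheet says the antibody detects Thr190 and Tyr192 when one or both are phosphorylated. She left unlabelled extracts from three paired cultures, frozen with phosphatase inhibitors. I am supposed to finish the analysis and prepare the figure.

What would this blot show if Slt2 lost just one of its two phosphates? It might show nothing, because the antibody would still bind. The double form could shrink while the single form grew. I have no evidence that this happens here, but I need a separate number for each before accepting "no effect". Her antibody can fish out the peptides, and a mass spectrometer can tell them apart.

I will start on paper, finding a protease that leaves the epitope whole with both residues in one fragment. My mass list must cover missed cleavages and 79.97 Da per phosphate. Since the extracts are unlabelled, I need heavy synthetic peptides for each phosphorylation state and for an unmodified stretch of Slt2.

At the bench, I will denature, reduce, alkylate and digest 100–200 µg per extract, dose every digest equally with standards, and desalt over C18. Next comes overnight binding at 4°C to her antibody, covalently fixed on magnetic beads. The unmodified fragment needs another antibody on separate beads. My washes will be PBS, 10 mm ammonium bicarbonate and water, preceded by buffered 1 M KCl if contaminants intrude.

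I will spot small MALDI eluates using CHCA in 50% acetonitrile with 0.4% trifluoroacetic acid. Reflector mode will check identities, and the more sensitive linear mode will supply intensities for each native peak and its heavy partner.

The calculation matters most. For each state alone, I take native/heavy with sorbitol over native/heavy without it, then divide by the change in total Slt2. Replicate captures will show my technical noise, and any missed-cleavage products I can standardise should agree.

The figure gets two sets of bars beside a matched blot. I cannot infer occupancy from peaks with different capture and ionisation efficiencies, or say which residue holds a lone phosphate without MS/MS.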